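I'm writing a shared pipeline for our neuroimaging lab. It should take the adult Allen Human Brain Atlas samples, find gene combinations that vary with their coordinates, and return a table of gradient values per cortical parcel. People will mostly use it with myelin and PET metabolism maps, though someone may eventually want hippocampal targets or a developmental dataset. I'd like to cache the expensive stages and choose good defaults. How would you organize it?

Separate the samples used for fitting from the region used for output, and default the first to the whole brain. A single cortex mask in the loader is the obvious design, but it changes the gene weights, and so changes every cortical map downstream.

I would use five stages.

1. The loader returns processed expression, coordinates and structure labels for all samples, including subcortex, brainstem and cerebellum.
2. The fitting stage runs partial least squares with three components, taking expression as predictors and the three coordinates as responses. It calculates every sample's expression scores. Cache the model and scores here.
3. The projection stage selects cortical samples and interpolates their scores onto the surface. This is the first place the cortical mask appears.
4. The parcellation stage averages the gradients and the user's target map within identical parcels.
5. The evaluation stage regresses each target on the three gradients together and returns the variance explained.

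Keep cortex-only fitting as an explicit option, since it is reasonable for anyone who has no noncortical samples with coordinates. Record the choice in each output file.

Will the default always give your users the better answer? With the adult human Allen data, it is dependable for cortical T1/T2 myelination, aerobic glycolysis and the first principal component of expression, all of which it explains better than a cortex-only fit. For the other cortical maps compared, neither comes out clearly ahead, so don't advertise a universal improvement.

For hippocampal targets or a developmental dataset, the advantage isn't established, and whole-brain fitting is only worth a try. Give those users a comparison mode that fits once on all structures and once on the target region, with identical processing and the same number of components, and reports how much variance each explains in their target.

Ship it with whole-brain fitting switched on, and send new regions and datasets through the comparison mode.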